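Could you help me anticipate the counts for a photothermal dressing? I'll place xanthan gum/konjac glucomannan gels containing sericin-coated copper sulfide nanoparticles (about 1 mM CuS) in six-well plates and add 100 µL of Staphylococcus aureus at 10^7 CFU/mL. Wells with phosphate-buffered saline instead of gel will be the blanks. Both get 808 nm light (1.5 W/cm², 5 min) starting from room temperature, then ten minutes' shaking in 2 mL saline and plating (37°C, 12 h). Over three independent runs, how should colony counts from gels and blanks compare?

We start with a million CFU in each well and follow them to the plate. In the blank, they sit in saline, which absorbs only about 2% of 808 nm light per centimetre. A shallow layer should warm by a few degrees at most, and the bacteria themselves absorb very little. We would need a rise of roughly 30°C for rapid killing, so the laser alone should do little, and our blank receives the same exposure anyway.

On the gel, the cells sit against about 0.1 mg/mL CuS, which absorbs well at this wavelength. We deliver 450 J/cm², while warming a 3 mm watery layer by 30°C takes only about 40 J/cm². Even with partial absorption and heat loss, a rough estimate of 50–60°C or more is reasonable, enough to kill S. aureus over minutes, especially at the upper end. Cells outside the beam could escape, so we keep the droplet within the spot, since the well is about 35 mm across.

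Next we shake in saline. Some live cells could stay on the gel and be counted as dead. However, bacteria are large relative to the polymer mesh, contact is brief and the surface is hydrophilic. Retention would need to reach 90% to mimic even one log of killing, and a modest loss is likelier. Some copper could travel with the cells, but CuS is poorly soluble, and rinsing and plating dilute it further, so continued killing on the agar should be minor.

We should therefore see far fewer colonies from the gels in all three runs, probably at least 90% fewer and possibly almost none, depending on the temperature reached. Blanks should return about 5 × 10^5 CFU/mL, somewhat less after allowing for their extra buffer volume. Plating 100 µL of a hundredfold dilution should give a few hundred colonies from blanks, while the gel washes should also be plated undiluted.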